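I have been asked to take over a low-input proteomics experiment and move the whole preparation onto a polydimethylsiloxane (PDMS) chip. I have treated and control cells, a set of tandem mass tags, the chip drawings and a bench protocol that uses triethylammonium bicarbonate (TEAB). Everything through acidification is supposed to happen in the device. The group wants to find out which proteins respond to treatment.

Which bench reagents will now be touching PDMS? The ones that concern me come last. I would ordinarily stop labeling with hydroxylamine and then add formic acid, but in this material that sequence can cause bubbles and dark channels. I cannot afford blocked flow with so little sample.

I could try replacing TEAB, since bicarbonate releases gas in acid, but that aims at the wrong reagent. With Tris as the quencher, the chip should stay clear despite both TEAB and 5% formic acid.

For a labeling volume V, then, I need V/3 of 200 mM Tris at pH 8. I will shake for an hour, because the bench's 15 minutes might not even finish the mixing. After that comes 4V/3 of 10% formic acid, so I must check the drawings for about 2.7V of capacity.

The mechanism is unsettled, and I know of no safe hydroxylamine threshold, so I won't rely on dilution. I will photograph a blank run, and separately confirm that peptide added after Tris stays untagged.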